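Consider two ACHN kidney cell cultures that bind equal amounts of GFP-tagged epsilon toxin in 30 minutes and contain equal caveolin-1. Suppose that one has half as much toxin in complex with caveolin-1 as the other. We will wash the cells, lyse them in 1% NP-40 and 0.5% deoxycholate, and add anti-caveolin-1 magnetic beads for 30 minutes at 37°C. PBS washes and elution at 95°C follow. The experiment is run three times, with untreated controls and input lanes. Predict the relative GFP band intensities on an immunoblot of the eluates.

The GFP band will report toxin that is still attached to caveolin-1 after lysis, capture and washing, so I need to ask whether any step could erase the starting difference.

I'll begin with the detergents and the warm incubation. NP-40 and deoxycholate at 37°C dissolve cholesterol-rich membrane much better than cold nonionic detergent does. That helps prevent toxin from riding down merely on a shared membrane fragment, but it could also strip real complexes. Losing the same fraction from both samples would weaken the bands while preserving their ratio.

Could the freed proteins find new partners? With equal toxin and caveolin-1 totals, complete re-equilibration would give equal bands. However, washing removes unbound toxin, lysis greatly dilutes proteins that were concentrated in a membrane, and much of the bound toxin should already be in very stable oligomers. New binding in detergent would have to rival the surviving complexes to erase the difference. I can't exclude that, but nothing here suggests such efficient association in solution.

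Then there are the beads and PBS washes. Without detergent, hydrophobic toxin oligomers could stick nonspecifically, which untreated cells would not reveal. Background equal to the weaker specific signal would compress 2:1 to 1.5:1, but prior solubilisation should keep it smaller than that. Finally, heating destroys GFP fluorescence, which is irrelevant to an immunoblot. Any oligomer that survives heating simply needs counting along with the monomer.

I therefore expect the culture with half as much complex to give roughly half the GFP signal, with equal inputs, similar caveolin-1 recovery and no toxin band in untreated controls. Control IgG beads with toxin-treated lysate would measure any background pulling that ratio towards one.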